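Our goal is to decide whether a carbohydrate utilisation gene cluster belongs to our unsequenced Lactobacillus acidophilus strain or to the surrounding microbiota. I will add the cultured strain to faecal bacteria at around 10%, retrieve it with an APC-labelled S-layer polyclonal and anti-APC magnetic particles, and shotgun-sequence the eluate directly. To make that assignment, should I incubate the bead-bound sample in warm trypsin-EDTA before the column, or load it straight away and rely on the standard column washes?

Take the trypsin-EDTA route. Standard washes leave other live species in this eluate, although the antibody strongly favours L. acidophilus. On MRS agar they amount to roughly 1% of the target count, and many gut organisms never appear on that medium. Their DNA would enter your library and could supply the very cluster you are trying to assign.

They probably ride on the target through surface proteins, though binding to the beads, column or antibody is also possible. The treatment changes temperature and buffer as well as adding enzyme, so reproduce all of it.

1. Stain the mixture with the APC antibody and wash away what has not bound.
2. Add the anti-APC particles and allow them to bind.
3. Wash in magnetic separation buffer, spinning at 13,000 × g for 5 minutes.
4. Take up the pellet in 0.25% (w/v) trypsin-EDTA and incubate for 15 minutes at 37 °C.
5. Load the column, collect the flow-through, wash and elute.
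6. Run both fractions on the cytometer. The target stays fluorescent and is still retained, with little escaping.
7. Plate some eluate and submit some for 16S sequencing before paying for shotgun libraries.

From faecal material, expect a cleaner preparation that is still a mixture. Cytometry will read about 95% target, while sequencing may put the figure far lower. Finding the cluster in the eluate therefore won't settle its ownership. Assemble the reads and look at what flanks it, with the 16S profile telling you which other owners to consider. Since you have the strain in pure culture, a PCR on that culture provides a direct confirmation.

Use the treated eluate, and assign the cluster to your strain only when its genomic context or the pure-culture PCR supports that.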